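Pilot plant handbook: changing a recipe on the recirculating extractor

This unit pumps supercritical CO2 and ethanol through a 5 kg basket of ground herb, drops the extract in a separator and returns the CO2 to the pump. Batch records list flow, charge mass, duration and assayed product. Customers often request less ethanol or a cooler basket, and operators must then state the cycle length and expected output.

1. Drain the separator at regular intervals under both recipes for at least two normal cycle lengths. A milder recipe may level off low or keep producing until it nearly matches the original. Outside evidence is inconsistent, so check each herb.
2. Chart cumulative product per kilogram against F = flow × time / charge mass. Bench timings mislead when the basket receives less solvent per kilogram.
3. Fit Y = A × (1 − exp(−kF)), assigning each recipe its own plateau A and rate constant k. Assuming one extractable total can greatly overstate what overtime recovers.
4. Multiply the equal-time output ratio by the milder recipe's measured gain from extension. Allow about 10% extra for doubling only if its own chart has flattened, because a rising curve can give much more.
5. Rerun the spent basket on the original recipe. Renewed output shows that product remained.
6. Adjust ethanol and temperature together, because each changes the other's effect. Adopt a recipe with a high plateau and stop when it levels off, which saves solvent.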